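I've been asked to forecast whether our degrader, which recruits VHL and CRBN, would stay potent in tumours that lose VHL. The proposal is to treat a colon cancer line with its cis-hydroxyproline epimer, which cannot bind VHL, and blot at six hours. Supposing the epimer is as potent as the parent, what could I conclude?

The blot would show that the target had gone, but not how. Wherever two mechanisms produce one result, the survivor can make the loss of the other seem harmless. I remember that a fragment of the protein Alix still captures its partner Gag with one binding site broken, because a second site holds on.

CRBN would be my second site. I might promise full potency in VHL-deficient tumours, although patients would receive the parent and I had tested a different molecule. That difference matters: an epimer can match or surpass its parent even where VHL contributes heavily, probably because it reaches higher intracellular levels. This is inferred from one pair, so ours needs checking.

Equal curves would leave the forecast open. I'll request parent dose curves and time courses in matched wild-type and VHL-knockout cells. I'll also measure each compound's CRBN engagement in live and lysed cells. If they bind equally in lysate but the epimer wins in live cells, I'll suspect that exposure flattered it.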